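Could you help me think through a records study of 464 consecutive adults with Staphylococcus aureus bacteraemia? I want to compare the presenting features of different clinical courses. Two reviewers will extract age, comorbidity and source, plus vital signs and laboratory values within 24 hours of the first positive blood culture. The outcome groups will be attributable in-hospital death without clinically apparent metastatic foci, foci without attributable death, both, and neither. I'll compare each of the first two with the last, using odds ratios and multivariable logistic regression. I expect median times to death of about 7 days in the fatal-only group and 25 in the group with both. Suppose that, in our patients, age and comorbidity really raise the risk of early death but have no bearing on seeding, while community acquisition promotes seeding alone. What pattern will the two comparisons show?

Each comparison uses the same reference group, patients with neither attributable death nor foci. The fatal-only comparison therefore mainly picks out what causes death, while the foci-only comparison picks out what causes seeding among survivors.

The 7-day and 25-day medians raise the question of whether some patients die before their foci can be found. Some probably will, and the longer survival in the group with both may partly reflect the time needed for diagnosis. You shouldn't read that gap as evidence that foci are protective, but neither of your planned comparisons depends on it.

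Could missed foci distort those comparisons? Age and comorbidity really do raise early mortality here, and a patient with an undiscovered focus has still died, so that association remains. In the foci-only comparison, both groups escaped attributable death and generally had time for investigation. Older, sicker patients are removed from both to a similar degree, so little spurious association with youth should arise.

The main leakage concerns community acquisition, because hidden foci bring some extra community cases into the fatal-only group. As a rough illustration, suppose that seeding occurs in 40% of community cases and 15% of others, independently of death. The foci-only odds ratio would be about 3.8. Even if half the foci in patients who died were missed, the fatal-only odds ratio would rise from 1 to only about 1.2. That slightly blurs the contrast between the groups and cannot account for it.

You should therefore see two distinct profiles. Fatal-only patients will be older and have more comorbidity than the reference group, with little association with community acquisition. Foci-only patients will more often have community-acquired infection, with adjusted odds ratios for age and comorbidity near 1. Allowing for sampling error, that pattern will reflect the real difference between the determinants of death and seeding.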